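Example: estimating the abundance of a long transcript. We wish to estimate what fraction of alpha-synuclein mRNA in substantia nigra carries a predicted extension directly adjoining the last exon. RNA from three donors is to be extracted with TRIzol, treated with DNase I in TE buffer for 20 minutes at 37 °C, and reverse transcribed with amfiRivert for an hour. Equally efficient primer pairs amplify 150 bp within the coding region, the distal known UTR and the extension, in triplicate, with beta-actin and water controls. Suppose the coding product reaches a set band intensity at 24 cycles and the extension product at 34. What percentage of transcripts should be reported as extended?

Let's start with the arithmetic. A ten-cycle gap at perfect doubling is about a thousandfold, so we would get roughly 0.1%. With a signal that small, we need to ask what else could supply one template per thousand coding cDNAs.

The extension directly adjoins the last exon, so its primers amplify the same 150 bp from genomic DNA. We are relying on DNase I to remove that DNA, but the enzyme needs magnesium and calcium. TE supplies neither, and its EDTA, typically 1 mM, binds any traces. As written, we should expect very little digestion in those 20 minutes.

Would enough DNA survive TRIzol to matter? As rough estimates, suppose we have two gene copies per cell and carry over 1–5% of the DNA. That leaves 0.02–0.1 genomic copies per cell. If alpha-synuclein mRNA yields 20–200 cDNA copies per cell, averaged over the tissue, our genomic background is about 0.01–0.5% of the coding signal. Our 0.1% sits squarely within that range, so DNA could account for all of it.

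The controls don't help us here. Water contains no sample DNA, and the beta-actin signal will be dominated by abundant cDNA. The distal UTR primers also amplify genomic DNA, and all three donors would share the same problem.

We therefore should not report a percentage from these data. The nominal 0.1% is at best a rough ceiling, assuming comparable reverse transcription of both regions, and the true value could be zero. We should repeat the digestion in DNase buffer containing magnesium and calcium, remove the enzyme, and run a no-reverse-transcriptase control for each donor, preferably by qPCR. If the extension signal persists and that control is negative or at least five cycles later, we can quantify it, then confirm its linkage to the spliced mRNA by amplifying from an upstream exon into the extension.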